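Universal influenza primers are designed to identify a virus's subtype, whatever its source. Having been validated mostly on bird viruses, however, they can yield nothing from European pig swabs that contain plenty of virus. Mismatch with the swine lineages is the probable explanation.

A related trap arises in predicting antibiotic susceptibility in the cattle bacterium Mycoplasma bovirhinis. Primers amplify the familiar version of a target gene and ignore a divergent one, which may carry the important mutation. Here the test even returns a convincing result. Both assays work on the forms they were built around and leave relatives unreported.

**Worked case**

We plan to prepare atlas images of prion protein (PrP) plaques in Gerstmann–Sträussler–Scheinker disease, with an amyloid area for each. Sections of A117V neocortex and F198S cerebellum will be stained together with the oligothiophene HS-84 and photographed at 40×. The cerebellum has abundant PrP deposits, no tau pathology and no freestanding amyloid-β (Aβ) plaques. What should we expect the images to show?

One reagent is being asked to recognise two variants, although the feature it binds may be present in only one. If A117V corresponds to the bird virus or the familiar gene, F198S is the relative that could go undetected.

Analogy cannot supply the actual pattern, which is known from limited, qualitative observations. Expect labelled A117V plaques, but dark F198S cores, possibly because the filament fold differs. Some cores may have fluorescent rims, probably Aβ, even without tau or separate Aβ plaques. Like the clean bacterial sequence, this signal makes the test seem successful. The area assigned to PrP could be too small or too large, depending on the rims.

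HS-84, like pFTAA, can miss genuine PrP amyloid, so illustrate and measure the F198S cores with thioflavin S. Compare its mask with neighbouring sections immunostained for Aβ and mid-region PrP, since terminal PrP antibodies miss cores. Test any HS-84 rim by Aβ double labelling before captioning it. Exclude Aβ rims, and calculate load as 100 × confirmed core area / sampled tissue area.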